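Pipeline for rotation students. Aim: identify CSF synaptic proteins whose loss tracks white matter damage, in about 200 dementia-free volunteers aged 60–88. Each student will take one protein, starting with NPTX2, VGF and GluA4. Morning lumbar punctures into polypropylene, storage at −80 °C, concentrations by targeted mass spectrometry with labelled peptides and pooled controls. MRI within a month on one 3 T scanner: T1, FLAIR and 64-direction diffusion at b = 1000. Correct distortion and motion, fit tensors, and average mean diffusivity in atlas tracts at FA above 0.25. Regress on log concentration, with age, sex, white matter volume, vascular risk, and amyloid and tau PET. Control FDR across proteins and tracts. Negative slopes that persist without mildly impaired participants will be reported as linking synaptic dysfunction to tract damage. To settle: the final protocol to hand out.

Each student's regression needs concentration to reflect synapses and diffusivity to reflect tissue, so I would check both in brains of this age. Adsorption, time of day and assay drift are reasonably covered by polypropylene, morning sampling and labelled peptides with pooled controls. Alzheimer pathology and vascular risk could drive both measures, but you adjust for them.

The tensor model is more troublesome, because it treats each voxel as one compartment. That works reasonably in young, tightly packed white matter, but between 60 and 88 the ventricles and sulci enlarge very unevenly. Free fluid diffuses roughly four times faster than water in white matter, so slight contamination raises mean diffusivity beside the ventricles, especially in the fornix and corpus callosum. Such voxels can still pass an FA threshold of 0.25, and a single shell cannot reliably separate fluid from tissue.

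Meanwhile, concentration depends on CSF production, volume and clearance as well as neuronal release. Many brain-derived proteins rise and fall together between people, and they tend to be lower when ventricles are large. Someone with expanded fluid spaces could therefore have both low NPTX2 and high diffusivity, giving your predicted negative slope without any synaptic link. White matter volume does not capture this adequately, and excluding mildly impaired participants does not remove it. FDR control cannot correct a shared bias, so students could appear to corroborate one another while all measuring the same artefact.

I think this risk is substantial, although I cannot say how much of any slope it would explain. I would hand out the protocol with two changes. First, add ventricular volume relative to intracranial volume and a prespecified index of non-synaptic, brain-derived reference proteins to every model. Second, erode the tract masks away from CSF segmented on each participant's T1, dropping tracts too thin to survive. Report only slopes that withstand both, describing them as associations with tract microstructure that are consistent with synaptic involvement.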